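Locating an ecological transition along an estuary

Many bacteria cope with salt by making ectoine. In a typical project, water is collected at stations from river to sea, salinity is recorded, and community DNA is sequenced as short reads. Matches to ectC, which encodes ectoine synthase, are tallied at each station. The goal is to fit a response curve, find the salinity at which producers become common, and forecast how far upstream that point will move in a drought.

The forecast depends on the shape of the curve, and a single gene can distort that shape. A read spanning 30 to 40 amino acids may resemble the marker yet belong to a protein with another role, even when references and cutoffs are carefully chosen. This background matters little where carriers abound but can dominate where they are rare. It lifts the low end of the curve, shrinks the contrast and may displace the transition. Establish agreement among the pathway's genes before fitting anything.

First, select at least three required genes, here ectA, ectB and ectC. Verify their co-occurrence and copy numbers in reference genomes, noting lineages in which a gene occurs alone or serves another pathway. Such copies cannot be expected to agree.

Second, search for each gene independently and calculate

prevalence = (hits ÷ gene length ÷ mean copies per carrier) ÷ U,

where U is the mean of hits ÷ gene length for several universal single-copy genes.

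Third, take ratios between partners at every station. Departures from one that exceed counting error and the variation among single-copy genes need explaining.

Fourth, break down the best hits by lineage for fresh, brackish and marine water. Set aside lineages that are prominent for one gene but missing for another, and repeat the calculation.

Fifth, trace any surplus. Tighten the identity threshold, query a broad protein database, look for reads stacked on one part of a reference, and examine assembled gene neighborhoods. Convergence indicates a successful correction. These checks matter because a gap alone does not prove false matching, and thin references can make a partner look too scarce.

Finally, fit a curve for each gene. Base a firm forecast only on a transition that all three show, because two may share misleading lineages. Otherwise, report every curve and give provisional preference to lower estimates with plausible taxonomy. The forecast concerns cells equipped to make ectoine, whether or not they are making it.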